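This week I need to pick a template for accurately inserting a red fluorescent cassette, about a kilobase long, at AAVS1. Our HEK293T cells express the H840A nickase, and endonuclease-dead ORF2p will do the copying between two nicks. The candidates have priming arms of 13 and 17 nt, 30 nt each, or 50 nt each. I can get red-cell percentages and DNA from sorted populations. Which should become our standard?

Ranking by red-cell percentage is the usual approach, but it cannot see junction errors. The shortest pair and the 30 nt pair should insert about equally often, yet the short pair leaves indels in roughly half of first-strand junction reads from sorted cells, against about a fifth for 30 nt. Reading only the second-strand end would hide the difference. The 50 nt arms insert less often. I will take the 30 nt template, confirm its indel-free fraction at each junction in independent pools, and repeat that check whenever we change locus.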